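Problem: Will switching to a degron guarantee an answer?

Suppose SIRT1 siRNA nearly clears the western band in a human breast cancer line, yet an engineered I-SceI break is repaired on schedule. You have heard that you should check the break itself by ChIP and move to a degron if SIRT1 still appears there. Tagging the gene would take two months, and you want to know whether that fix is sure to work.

Answer: No. A degron or knockout is the first thing to try, but it has to be shown to clear the signal at your break.

In this kind of system, a knockdown that looks strong by western can leave substantial SIRT1 ChIP signal at the cut, with recruitment only reduced or delayed. Normal repair after siRNA therefore leaves the requirement unresolved. The source of that signal is unsettled. Fuller removal should help if a small leftover pool or poorly transfected cells supply it, but would not remove signal from a cross-reacting antibody.

Action: Start with the siRNA you have. Run SIRT1 and H4K16ac ChIP near the break in targeting and non-target samples, uninduced and at 0, 4, 16, 24 and 48 hours after induction ends. Normalize to input and compare with repair. Be prepared to find persistent recruitment, and build the degron when you do. Repeat the same measurements in that line, and call SIRT1 dispensable, within assay sensitivity, only when repair holds, controls recruit clearly and depleted cells show no recruitment throughout.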